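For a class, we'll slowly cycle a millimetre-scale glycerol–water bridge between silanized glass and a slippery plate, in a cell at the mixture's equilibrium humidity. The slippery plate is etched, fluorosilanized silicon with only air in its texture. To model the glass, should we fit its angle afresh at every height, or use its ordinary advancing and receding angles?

The drop won't gain or lose appreciable water, since your humidity is matched.

Pairing a slippery surface with a plain one can cause trouble when the source of slipperiness travels. Oil from an infused plate crosses the bridge and roughly doubles the angle range on silanized glass, removing its plateaus, probably by forming a pinning ridge.

That requires a supply of oil, and your texture holds air. Nothing is there to cloak the bridge or gather on the glass.

Use the ordinary angles. Measure them by swelling and shrinking a sessile drop of the same mixture. In the model, keep the radius on the glass fixed between those limits, and let the edge move whenever either is reached.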